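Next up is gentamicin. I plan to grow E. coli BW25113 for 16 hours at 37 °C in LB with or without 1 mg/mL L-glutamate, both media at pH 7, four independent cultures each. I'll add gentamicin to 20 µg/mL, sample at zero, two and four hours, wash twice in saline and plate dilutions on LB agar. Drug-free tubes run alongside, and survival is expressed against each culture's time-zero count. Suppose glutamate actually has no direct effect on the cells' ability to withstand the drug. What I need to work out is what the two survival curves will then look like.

After 16 hours in LB, both sets of cultures will be in stationary phase. Gentamicin uptake depends on membrane potential and killing depends on active translation, so these cells should die much more slowly than exponential cells would.

Could glutamate separate the curves indirectly, by changing growth or final density? It would have to leave the cells in a different physiological state, or change their number enough to alter the effective dose. The supplement is about 7 mM, added to a medium that already holds roughly 15 mg/mL of tryptone and yeast extract, including plenty of glutamate. Any gain in yield should be modest, and both sets will have stopped rapid growth many hours before the drug goes in. Dividing by each culture's own time-zero count removes the difference in starting numbers, and so small a density change should not appreciably alter exposure at 20 µg/mL. The drug-free tubes will show any further growth or spontaneous death.

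Washing and dilution limit drug carryover equally in both groups, and the drug-free counts should stay near their starting values.

The two survival curves should therefore essentially overlap. Both will start at 100% and show the same limited or gradual decline at two and four hours. The exact depth of killing cannot be predicted from these details, but the difference between LB and LB with glutamate should lie within the scatter of the four replicates.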